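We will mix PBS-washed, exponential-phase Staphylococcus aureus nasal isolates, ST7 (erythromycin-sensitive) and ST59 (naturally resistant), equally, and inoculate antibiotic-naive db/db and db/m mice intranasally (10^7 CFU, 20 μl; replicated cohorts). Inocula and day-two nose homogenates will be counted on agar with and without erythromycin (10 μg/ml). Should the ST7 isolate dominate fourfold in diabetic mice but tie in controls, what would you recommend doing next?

The strains are distinguished by erythromycin resistance, with ST7 counted by subtraction, so any growth cost of resistance or poor recovery on selective agar would favour ST7. To explain this result, however, that disadvantage would have to appear only in diabetic mice. Both groups receive the same mixture, neither is exposed to antibiotic, and all samples are plated alike. A general fitness cost or plating shortfall would shift both groups, and the inoculum counts and the tie in controls argue against either being large. The resistance is also native to this isolate, so it is part of the strain being compared.

The size of the effect suits the method. Resistant colonies would fall from about 50% of the total to about 20%, which ordinary replicate counts can resolve. Across replicated cohorts, I would accept that this ST7 isolate has a competitive advantage in the db/db nose at day two.

Next, I would repeat the competition with several independent ST7 and ST59 isolates to learn whether the advantage belongs to the lineage, analysing input-normalised log competitive indices per mouse. Single-strain colonisation and later time points would show whether ST7 does better, ST59 does worse, or the difference requires direct competition, and whether it persists. Finally, because db/db mice are also obese and lack normal leptin signalling, I would test a glucose-lowered group or a second diabetes model, measuring nasal glucose, to see whether hyperglycaemia drives the advantage.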